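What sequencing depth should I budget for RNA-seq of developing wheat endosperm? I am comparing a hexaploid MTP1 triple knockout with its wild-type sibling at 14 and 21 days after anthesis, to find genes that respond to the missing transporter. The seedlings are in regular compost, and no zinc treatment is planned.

Secure the endosperm first, because those knockouts will probably produce none. Their nodes let surplus zinc through, so regular compost sterilises both anthers and carpels. Even soil with half as much prevents selfed seed.

While they are seedlings, wash off all compost and move both genotypes to equal parts sand and perlite by volume. Give complete feed containing only 0.005 µM ZnSO₄ three times weekly throughout growth. The evidence across cultivars is lacking, so confirm that grains are developing before booking sequencing, and report your results as expression under low zinc.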